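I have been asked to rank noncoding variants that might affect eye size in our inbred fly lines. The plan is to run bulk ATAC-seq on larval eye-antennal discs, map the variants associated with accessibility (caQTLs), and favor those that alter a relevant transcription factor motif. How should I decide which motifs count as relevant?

Most people would compare caQTLs with unassociated control SNPs across all peaks. I'll do that, but in this disc it misses motifs that emerge within regions characteristic of each cell population. So I also need region sets from a separate single-cell ATAC atlas. Inside each, I'll compare how often caQTLs and controls alter each motif. Both must come from that set, or its ordinary motif content could look like enrichment. After correcting across every motif and set, I'll put variants hitting the additional motifs on my shortlist as candidates.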